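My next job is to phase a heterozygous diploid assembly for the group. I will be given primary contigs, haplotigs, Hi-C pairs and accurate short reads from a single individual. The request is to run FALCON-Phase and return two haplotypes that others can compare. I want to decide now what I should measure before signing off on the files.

Above all, I must compare the sequence going in with the sequence coming out. I would expect phasing just to move pieces between haplotypes, but coords2hp.py clips primary contigs and haplotigs at their alignment boundaries. Tens of megabases can be discarded that way, along with heterozygous k-mers. With knowledge of that loss limited to a lone cassava assembly, I cannot predict ours.

First, I will record the combined length of the input primary contigs and haplotigs. I will run Merqury with the short reads and save the completeness value and spectrum.

Second, I will run default placement and mincing and produce unzip-style output. Pseudohaplotypes would mislead me because their shared sequence is counted twice.

Third, I will take the same measurements, putting unplaced haplotigs in their own column. I want steady length, steady completeness and no enlargement of the heterozygous peak among k-mers missing from the assembly. Even if this species has few known structural variants, I need the check, since repeats, fragmentation or mispairing might also leave ends unaligned.

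Fourth, if unique k-mers have gone with the clipped ends, I will edit coords2hp.py so that placement takes in every haplotig's whole length. That can bring the loss down to a few megabases, but I will rerun Merqury to see the k-mers return. A modest increase in homozygous duplication can occur with either version, so I will not automatically blame the edit.

Fifth, I will verify that haplotigs align to the expected primary contigs and that reads back up their differences. Restored ends could be misplaced or misphased, so they need spanning reads before anyone calls variants in them. My handover will say that comparisons apply only where haplotigs exist.

I will deliver the default run if its losses are small or redundant. Otherwise, I will deliver the edited run once recovery is confirmed.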